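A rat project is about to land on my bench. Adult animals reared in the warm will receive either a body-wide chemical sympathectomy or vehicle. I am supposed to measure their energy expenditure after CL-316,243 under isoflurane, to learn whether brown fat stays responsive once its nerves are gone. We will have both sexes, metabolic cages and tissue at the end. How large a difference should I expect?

I can't predict a size, and any difference I see might not come from brown fat. Warm-reared mice with developmental, body-wide sympathetic loss can respond weakly under pentobarbital despite normal brown fat respiration and UCP1. Much of their deficit depends on anesthesia, though why is unsettled. My species, onset and anesthetic all differ, so for these rats it is a risk that I need to check.

The most useful check is to test treated and control rats both awake and anesthetized. I'll balance the order, leave a washout, and match dosing, handling, temperature and the early and late analysis windows.

For the awake sessions, I'll start from the mouse procedure. That means individual cages at 33 °C, 90 minutes to settle, saline, and then CL-316,243 at 1 mg/kg, with the induced expenditure averaged from 40 to 180 minutes after saline. I'll pilot the dose and temperature, since rats may need different ones. My ANCOVA will include treatment, sex and body weight, with treatment compared within each sex. Male mice can keep some deficit awake, which is a reason not to pool the rats. I should also allow for movement noise.

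If the gap is larger under isoflurane, I'll rely on awake testing. If it depends only on the window, that suggests a change in response speed. If it is the same in both states, the anesthetized assay can stay.

None of those outcomes locates a defect, so I'll also isolate brown adipocytes with 2 mg/mL type 1 collagenase. After baseline respiration, I'll add 1.25 µM CL-316,243, then 1 µM oligomycin, then 10 µM FCCP, running the groups together and swapping chambers for the repeat. Depot mass and thermogenic proteins will address the capacity that basal-normalized rates miss.

I'll schedule both states, and I won't blame the adipocytes unless they also underperform in isolation.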